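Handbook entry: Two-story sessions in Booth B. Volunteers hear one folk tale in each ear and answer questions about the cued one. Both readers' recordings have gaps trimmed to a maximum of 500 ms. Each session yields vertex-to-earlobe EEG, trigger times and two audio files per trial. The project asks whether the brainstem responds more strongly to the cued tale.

1. Schedule each passage once cued and once uncued, counterbalancing order. Balancing readers alone leaves story differences that can imitate attention.
2. Apply a causal first-order 30–2000 Hz Butterworth filter, epoch, and correct clock drift to keep responses aligned.
3. Replace EEG samples with zeros during either reader's silences exceeding 490 ms. **Never skip this step.** These gaps trigger attention-dependent cortical responses, which deconvolution smears beneath wave V, and filtering may not remove them. Log the masked fraction, as heavy masking can reduce amplitudes.
4. Deconvolve both tales from this one masked recording: `IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, summing and averaging over trials. Y is the EEG spectrum, and X is the spectrum of summed, resampled auditory nerve model rates. The inverse-variance weights b total one and discount noisy trials. Add the model's latency.
5. Overlay conditions with long negative lags, masked and unmasked. The contamination's size is poorly established, and slow separation before zero reveals it.
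6. Measure wave V at 4–9 ms after baselines match. Assess nulls with Bayes factors, which distinguish absence from inconclusive data.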